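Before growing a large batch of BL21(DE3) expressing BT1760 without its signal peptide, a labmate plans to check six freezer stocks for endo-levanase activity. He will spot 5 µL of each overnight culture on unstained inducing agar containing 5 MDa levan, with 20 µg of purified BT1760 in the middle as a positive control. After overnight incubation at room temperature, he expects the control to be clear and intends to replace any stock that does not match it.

The positive control is concentrated purified enzyme, while the samples are living cultures, and the two need not look alike. The enzyme spot gives a clear centre surrounded by turbidity. A culture producing fully active BT1760 can give just a wide cloudy halo, probably because digestion around it is partial. By demanding a match, he could throw out six perfectly good stocks.

He can leave the enzyme spot in place, but he needs an empty-vector culture as the comparison for his cells. Any stock with a turbid or clear zone should stay in the running.

To settle each case, he should take plugs from the halo, its edge, a distant patch and the empty-vector spot, and melt them at 100°C. He should run 0.5 µL of each by silica thin-layer chromatography beside levan, fructose, sucrose, 1-kestose and nystose. Undigested levan sits at the origin, and endo-cleavage produces a ladder of oligosaccharides.

He should grow his batch from a stock whose halo gives that ladder while the distant and empty-vector plugs do not, even if the halo never clears.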